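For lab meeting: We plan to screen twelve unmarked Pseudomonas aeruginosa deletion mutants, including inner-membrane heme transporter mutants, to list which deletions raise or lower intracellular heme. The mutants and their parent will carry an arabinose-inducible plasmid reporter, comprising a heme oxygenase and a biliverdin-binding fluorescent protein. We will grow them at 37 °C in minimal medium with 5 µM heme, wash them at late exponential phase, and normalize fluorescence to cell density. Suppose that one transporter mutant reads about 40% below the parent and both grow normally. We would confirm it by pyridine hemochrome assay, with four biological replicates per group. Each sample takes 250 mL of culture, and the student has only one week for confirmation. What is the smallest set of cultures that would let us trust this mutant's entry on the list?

Our first instinct would be to regrow the two screening strains and measure their heme chemically. That would catch an optical artifact, such as weaker induction or poorer fluorescent protein maturation in the mutant. But our list claims that the deletion changes heme, so we should consider what else those strains carry.

The reporter makes its signal by destroying heme. With the oxygenase induced throughout growth, the parent might replace that loss through import while a transporter mutant cannot keep up. The mutant could then really contain less heme, but only while carrying the reporter. The hemochrome assay would agree with the screen, and we would confirm a misleading entry. Normal growth doesn't exclude this, since cells can lose some heme before growth suffers.

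Would we need both strains with and without the plasmid? That takes 4 × 4 = 16 cultures, and it would help explain a discrepancy, but the entry only requires the comparison without it. An empty vector likewise adds nothing essential. Complementation would tie the effect to the particular gene, but we are listing deletions, and unmarked ones carry less risk of polarity.

Heme stuck to the cell surface could blur the comparison, so washing matters. The assay also measures total heme, whereas the reporter samples the accessible pool, so a null result would leave the entry unconfirmed without excluding a change in that pool.

So let's grow the plasmid-free parent and plasmid-free mutant, four independent cultures each. That is 2 × 4 = 8 cultures, or 8 × 250 mL = 2 L, in the same medium with 5 µM heme, harvested at late exponential phase and washed thoroughly and identically. We list the mutant as lowering heme only if the deficit per unit biomass persists. We can be confident that this is the right comparison, and should tentatively expect a gap smaller than 40%, possibly none.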